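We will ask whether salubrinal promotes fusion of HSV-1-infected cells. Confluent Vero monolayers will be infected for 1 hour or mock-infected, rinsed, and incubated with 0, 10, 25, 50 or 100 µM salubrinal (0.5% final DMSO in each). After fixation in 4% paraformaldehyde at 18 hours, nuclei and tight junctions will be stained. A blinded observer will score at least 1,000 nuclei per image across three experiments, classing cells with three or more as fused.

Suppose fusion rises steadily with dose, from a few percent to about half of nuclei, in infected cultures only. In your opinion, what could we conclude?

You could conclude that salubrinal promotes fusion of HSV-1-infected Vero cells in a dose-dependent way, and that the effect requires infection over the range tested.

A rise from a few percent to about half of nuclei is large, and a steady progression across four concentrations is hard to attribute to chance or uneven monolayers. The mock-infected cultures show that the drug does not fuse cells by itself, while the infected cultures without drug show that the virus causes little fusion alone. Junction staining identifies the cell boundaries, the threshold of three nuclei excludes ordinary binucleate cells, and blinded scoring across three experiments guards against observer bias and an unrepresentative day.

DMSO can affect membranes, so it is reasonable to ask whether it contributes. However, every culture receives the same 0.5%, including the zero-dose control, and a constant amount of solvent cannot produce a response that climbs with salubrinal concentration. That concentration is also far below those used to fuse membranes, and the infected vehicle control shows directly that fusion stays at a few percent in its presence. The solvent does not alter the interpretation.

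Because the drug is added after the one-hour infection, the finding concerns events after inoculation, although it does not identify the molecular target. You can report that salubrinal shifts a largely non-fusing infection towards extensive syncytium formation by 18 hours.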